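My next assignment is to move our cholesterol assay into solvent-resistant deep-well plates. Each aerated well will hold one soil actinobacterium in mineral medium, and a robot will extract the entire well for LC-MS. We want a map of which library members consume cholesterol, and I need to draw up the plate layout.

One medium across the plate risks false negatives. In ordinary cultures, certain actinobacteria consume cholesterol only with a carrier that suits them, and I should expect that in wells too.

I'll give each strain duplicate wells with no carrier, 0.5% methyl-β-cyclodextrin or 0.05% tyloxapol, checking that it tolerates these opening doses. Each medium gets cell-free and cholesterol-free controls. Strains negative throughout go onto a second plate with the same layout plus extra organic substrate, where depletion establishes only metabolism. I'll mark "not detected" only after both plates.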